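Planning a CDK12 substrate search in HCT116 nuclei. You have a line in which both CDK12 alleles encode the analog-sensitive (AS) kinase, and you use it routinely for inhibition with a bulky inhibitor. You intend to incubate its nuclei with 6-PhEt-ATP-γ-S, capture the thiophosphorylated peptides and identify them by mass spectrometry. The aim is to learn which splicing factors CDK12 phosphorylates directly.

Expect a short list that lacks even the RNA polymerase II C-terminal domain, the known substrate. This knock-in responds to inhibitor, but its nuclei label too weakly for mapping.

The fix is to express additional Flag-tagged CDK12-AS in the same line before isolating nuclei. That yields roughly four times as many candidate sites and brings the C-terminal domain into view. Verify the higher expression by immunoblot, and verify cyclin K binding by Flag purification and mass spectrometry.

Retain sites present in two biological replicates. Discard any that also appear in wild-type nuclei given analog or in overexpressing nuclei given ordinary ATP.

Many of the added sites could be off-target despite those controls, so compare your splicing factors with phosphoproteomics of inhibitor-treated cells that carry no extra kinase. Include THZ531, which also blocks the compensating paralog CDK13. Fewer than half of all candidate sites should fall, and the others stay unresolved. Since a fall can be indirect or due to CDK13, take the splicing factors that matter most into assays with purified kinase.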